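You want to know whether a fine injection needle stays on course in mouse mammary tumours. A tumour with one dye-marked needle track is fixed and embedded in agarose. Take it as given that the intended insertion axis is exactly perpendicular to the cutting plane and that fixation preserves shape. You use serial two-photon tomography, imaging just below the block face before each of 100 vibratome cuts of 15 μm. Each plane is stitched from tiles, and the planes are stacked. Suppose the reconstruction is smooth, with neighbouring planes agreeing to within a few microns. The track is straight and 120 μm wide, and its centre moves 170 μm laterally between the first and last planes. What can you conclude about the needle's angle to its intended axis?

One hundred planes span 99 intervals of 15 μm, or 1,485 μm. A lateral movement of 170 μm over that depth corresponds to about 6.5 degrees. That is the slope in the reconstruction, and we need to see whether it belongs to the needle.

The dye first spreads from the puncture. Uneven spreading could displace the apparent centre, but would hardly produce a straight progression larger than the track's whole width. That width is no serious obstacle either, since a centre can be located much more finely. Fixation and the intended axis are settled by your assumptions.

The tissue is then imaged before it is cut, so the stretching and folding of loose sections never enter the data. Errors in cut thickness would change the angle somewhat, but could not give a perpendicular track a sideways displacement.

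Between images, however, the block travels to the blade, is pushed by it and returns. The tiles are then assigned positions and the planes stacked. Random positioning errors would mostly produce jitter or wandering. A small repeated shift, from the specimen creeping under the blade or the image origin drifting, would instead accumulate and shear the whole volume.

How large would that shift have to be? Dividing 170 μm by 99 gives only 1.7 μm per cut, comfortably within your agreement of a few microns between neighbours. A perfectly aimed needle could therefore yield this same smooth, straight, sloping track. Aligning the planes on the tissue would not settle matters, because anatomy can itself run obliquely. None of this shows that drift occurred, only that the stated precision allows it to explain the entire result.

I would report an apparent tilt of about 6.5 degrees, without yet concluding that the needle deviated. The one check is to measure, through the same stack, a reference whose true course is independently known, such as an embedded marker perpendicular to the cutting plane, and subtract its displacement from the track's. I am confident that smoothness alone cannot establish the true angle.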